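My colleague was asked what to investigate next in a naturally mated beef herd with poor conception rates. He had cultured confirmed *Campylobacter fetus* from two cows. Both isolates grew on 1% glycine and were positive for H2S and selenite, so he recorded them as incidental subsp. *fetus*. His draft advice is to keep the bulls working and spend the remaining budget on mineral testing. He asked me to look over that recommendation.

The only glycine concentration tested was 1%. Subsp. *venerealis* can grow at up to 1.1%, and its biovar intermedius matches both positive reactions, so these bulls could be spreading venereal infection. Hold the advice and replate both isolates across a range, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Accept presumptive *fetus* only with clear growth above 1.1%, checking this lightly validated boundary against genotyped controls. Refer anything that stops sooner for genetic confirmation. Until then, genital campylobacteriosis remains a possible explanation for the herd's infertility.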